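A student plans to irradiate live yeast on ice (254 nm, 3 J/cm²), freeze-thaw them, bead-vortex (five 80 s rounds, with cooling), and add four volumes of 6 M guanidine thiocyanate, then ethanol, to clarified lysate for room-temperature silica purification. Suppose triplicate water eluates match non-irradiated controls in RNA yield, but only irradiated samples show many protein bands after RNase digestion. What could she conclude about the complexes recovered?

Light at 254 nm excites nucleic acid bases, which can form covalent bonds with amino acids in direct contact with them. Four volumes of 6 M guanidine thiocyanate give about 4.8 M before ethanol is added, enough to unfold proteins and disrupt ordinary RNA–protein binding. Silica then retains the RNA along with anything covalently attached, and RNase frees those proteins to run near their usual sizes.

The cells are thawed and broken before the denaturant arrives, so one might wonder whether proteins found new RNA partners in the lysate. To explain the result, those new associations would have to survive guanidine and occur only in irradiated samples. However, the crosslinking reactions are essentially over when the lamp goes off, and the controls have the same opportunity to reassort during lysis yet yield few proteins. Some RNA nicking during handling would shorten the attached RNA without changing which protein had been joined to it.

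Matching RNA yields show that the extra protein is not simply due to recovering more material. The control also argues against free protein sticking appreciably to silica, and agreement across triplicates makes a chance washing failure unlikely.

She can conclude that she has reproducibly recovered UV-dependent, denaturant-resistant RNA–protein complexes, best explained by covalent crosslinks formed in the intact, chilled cells. They contain many different proteins, representing those that contacted RNA and crosslinked well enough to be detected.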